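Deleting a fungal protein's secretion signal is meant to keep it inside plant cells, where an immune receptor can detect it. A long deletion can abolish detection instead, possibly by removing residues needed for stability or recognition.

Deleting ATP synthase's catalytic part in Zymomonas bacteria is meant to silence one source of ATP. Other sources also falter in starved cells, for reasons unknown, which can inflate the synthase's apparent share. The shared pattern is a loss wider than intended.

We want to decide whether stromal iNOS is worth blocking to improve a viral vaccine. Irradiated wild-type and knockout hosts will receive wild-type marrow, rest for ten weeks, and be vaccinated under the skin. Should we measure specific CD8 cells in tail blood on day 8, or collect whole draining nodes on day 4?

Our deletion, combined with irradiation, may also reach beyond its target. Here the extra casualty is lymphocyte trapping, which sparse evidence shows can fail in irradiated iNOS-deficient hosts despite being normal in intact knockouts. Poor recruitment could make a suppressor look helpful, and we would discard a useful target. Blood alone cannot reveal this, so start with nodes.

1. Set up both chimeras and unirradiated mice of both genotypes, each with unvaccinated controls. Pilot the harvest day.
2. Record total, bystander and specific cells from a fixed set of nodes.
3. Divide vaccinated by unvaccinated geometric mean cellularity within each group, and repeat for bystanders.
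4. If swelling is comparable, an increase matching intact knockouts supports suppression by radioresistant cells.
5. If knockout hosts alone fail to swell, keep the target open and consider stromal deletion without irradiation.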